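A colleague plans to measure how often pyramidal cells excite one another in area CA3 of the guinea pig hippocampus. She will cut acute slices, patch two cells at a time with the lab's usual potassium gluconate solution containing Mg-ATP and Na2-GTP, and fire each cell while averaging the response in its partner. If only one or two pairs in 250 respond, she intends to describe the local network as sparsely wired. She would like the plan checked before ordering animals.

A paired recording counts only those connections that transmit under the recording conditions, and the pipette solution is one of those conditions. In acute rat CA3 slices, internal solution containing ATP and GTP hides most connections between pyramidal cells. Expect detection there in under 1% of pairs, against about 4% with both left out. A stable trace gives no warning, because a silent connection looks just like an absent one.

This masking is not established in guinea pigs, so she cannot simply scale up her count by the rat ratio. If her rate is as low as she supposes, she should prepare a second internal solution lacking both Mg-ATP and Na2-GTP and alternate the two between slices from the same animals. Responses should be scored blind to solution. Rates of a few percent require hundreds of tested pairs with each, and she should watch for rundown, the gradual fading of responses that nucleotide-free solution can cause.

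A clearly higher rate without nucleotides would indicate masking. Approve the recordings with this comparison added, and have her report a detection rate for each named solution in place of the claim of sparse wiring.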